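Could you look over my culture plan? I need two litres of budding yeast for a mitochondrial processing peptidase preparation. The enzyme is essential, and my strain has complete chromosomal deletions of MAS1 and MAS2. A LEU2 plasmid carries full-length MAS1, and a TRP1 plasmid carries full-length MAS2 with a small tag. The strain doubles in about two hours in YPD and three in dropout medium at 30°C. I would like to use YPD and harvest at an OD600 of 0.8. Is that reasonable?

Yes, use YPD.

Rich medium becomes a problem when a strain lives on two overlapping fragments of one essential gene. Recombination through the shared coding segment can rebuild the intact gene, making the second plasmid dispensable, and the faster-growing revertants can then spread. Such a strain needs selection for both markers at every stage.

Your plasmids carry two different, complete genes. There is no split gene to rebuild, and each subunit is essential in its own right. With both chromosomal copies deleted, a cell that loses either plasmid loses a function it cannot replace. Viability therefore maintains what you need, and dropout medium would mainly cost you time.

1. Streak the strain from its frozen stock and grow it at 30°C until you have well-separated colonies.
2. Inoculate a 10 mL YPD starter from a fresh colony. YPD contains 1% yeast extract, 2% peptone and 2% glucose.
3. Expand the starter into 120 mL of YPD and grow it to an OD600 of 1.0. For each stage, allow the doubling time multiplied by log2(target OD/starting OD).
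4. Add 100 mL of this preculture to fresh YPD to make two litres at an OD600 of 0.05. Divide it among flasks large enough for good aeration, and shake at 30°C.
5. Allow about eight hours, since reaching 0.8 takes four doublings of two hours each. Begin taking readings a couple of hours early, and harvest by centrifugation while growth is still logarithmic. If you need more material, increase the volume.
6. Grow any untagged control in the same medium and harvest it at the same density.
7. Carry out your usual preparation, and immunoblot for the tag to follow recovery of the enzyme.

You do not need an extra screen for a reassembled gene, so you can proceed as planned.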